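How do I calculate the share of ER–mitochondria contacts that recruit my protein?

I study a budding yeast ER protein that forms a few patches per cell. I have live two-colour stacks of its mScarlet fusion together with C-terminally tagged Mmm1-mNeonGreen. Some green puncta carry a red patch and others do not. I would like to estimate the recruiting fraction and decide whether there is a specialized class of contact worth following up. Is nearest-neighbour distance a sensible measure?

Rebuild your list of contacts using Mdm12 or Mdm34 and a mitochondrial marker before measuring any distances to your protein.

About one cell in four with a C-terminal Mmm1 fusion contains puncta that are separate from mitochondria and have no detectable partner subunits. Your present analysis would classify these as contacts. If your protein avoids them, they swell the non-recruiting class. If it gathers there, you could describe a specialized contact where there is no mitochondrion at all. Healthy growth and an ordinary average count exclude neither possibility.

1. Fuse the green tag to the C terminus of Mdm12 or Mdm34 at the native locus. Keep your red fusion and add a spectrally separate matrix marker.
2. Image the full depth of each cell in three channels, spacing slices by 0.2–0.3 µm.
3. With the red channel hidden, score mitochondrial association slice by slice. Accept adjacent puncta, because ERMES sits on the organelle's surface. You can calibrate the allowed gap using puncta positive for two subunits in a doubly tagged strain.
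4. Now measure distances to red patches. The recruiting fraction is the number of accepted puncta with a patch divided by the number of all accepted puncta.
5. If Mmm1 has to stay, apply the same test to every punctum, preferably with confirmation from another subunit. State what fraction of puncta you removed and what fraction of cells contained them.

Your existing images show only association with Mmm1 foci. An intensity filter cannot be trusted to rescue them, as brightness has not been shown to identify true contacts.

The one-in-four estimate rests on limited evidence in W303, so score it in your own background. Even after verification, your fraction covers only ERMES sites, and colocalization does not demonstrate membrane bridging or lipid transfer.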